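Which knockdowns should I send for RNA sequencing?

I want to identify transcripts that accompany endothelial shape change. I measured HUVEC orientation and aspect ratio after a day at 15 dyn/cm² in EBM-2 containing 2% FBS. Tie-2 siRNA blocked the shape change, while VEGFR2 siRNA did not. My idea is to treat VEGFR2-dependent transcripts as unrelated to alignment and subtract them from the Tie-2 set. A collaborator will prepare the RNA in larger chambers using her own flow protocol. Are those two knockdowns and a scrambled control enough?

Your subtraction assumes that VEGFR2 is dispensable for alignment in the samples being sequenced, so first ask what medium your collaborator perfuses. Normal alignment after VEGFR2 knockdown is expected in EBM-2 with 2% serum. In M199, with or without growth supplements, that knockdown suppresses alignment and elongation. If she uses M199, your filter could discard the very transcripts you want.

Run an imaging pilot in her chambers before paying for libraries.

1. Make scrambled, VEGFR2 and Tie-2 groups from the same donors and verify the knockdowns. Tie-2 serves as the positive control because cells need it in either base.
2. Give the cells 48 hours in EGM-2 on fibronectin, starting from 100,000 cells/cm².
3. Assign each group to both EBM-2 and M199, holding serum at 2%, and make the change four hours ahead of shear.
4. Apply 15 dyn/cm² for about 24 hours. Look for mild loss of Tie-2-depleted cells in M199.
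5. Outline over 500 cells per channel by VE-cadherin, sampling at least five fields. From fitted ellipses, obtain each channel's mean major/minor axis ratio, parallel fraction and perpendicular fraction.
6. Fit each outcome as donor + medium + siRNA + medium × siRNA. The last term tests whether the requirement changes with the base, and the estimates help you size further imaging work.

Then collect RNA in exactly the medium whose phenotype you have verified. Your three groups can provide the contrast you wanted in EBM-2, but the resulting gene set applies to that condition. If you can afford both media, you can also compare VEGFR2-depleted cells that align with ones that do not.

Phospho-VEGFR2 cannot replace the pilot, because flow raises it in EBM-2 too. The medium effect has not been widely replicated or explained, and if she perfuses complete EGM-2, you will need to test that separately.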